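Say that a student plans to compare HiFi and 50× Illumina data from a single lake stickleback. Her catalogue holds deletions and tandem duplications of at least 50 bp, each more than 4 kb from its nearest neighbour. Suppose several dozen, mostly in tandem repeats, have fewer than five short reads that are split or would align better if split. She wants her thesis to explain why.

**Question 1. Can she conclude that these junctions look like the reference?**

No. Support also disappears when a distinctive junction is covered by too few correct reads. In human Illumina genomes, around three in four unsupported tandem duplications are distinguishable, and most of them have that shortage. The proportions are not established for fish, so she should measure both possibilities in her own animal.

**Question 2. What sequence should she take her measurements from?**

She needs an accurate copy of each variant allele, or consensus errors will pass for sequencing errors. She should group the HiFi reads by summed insertion and deletion lengths, using indels of 10 bp or more. She then runs SPOA on the group that best fits the variant's size, retaining 2 kb flanks.

An allele passes if it holds exactly one structural variant of 50 bp or more, within 100 bp of the size expected. At least three reads must span it fully with error below 0.1% and no indel longer than 10 bp, and one haplotype must produce no variant calls against it.

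**Question 3. Which measurements separate the explanations, and how should she read them?**

The first is expected support. She takes all read-length windows crossing the allele's breakpoints and aligns them to the reference both with and without the variant. She divides the number that score better with it by the total.

The second is clean coverage. She maps her real Illumina reads to the allele with BWA-MEM and counts those crossing a breakpoint with no mismatch or indel. Regional depth won't serve, because it also counts noisy reads and reads lying beside the junction.

She compares both with supported variants from the same fish, keeping deletions and duplications apart. Expected support under 0.3 calls for longer reads. A value of 0.5 or more with ample clean reads directs her to aligner and caller settings. The same value with few clean reads means she should verify the allele again, then search for reads that are noisy, absent or mapped elsewhere.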